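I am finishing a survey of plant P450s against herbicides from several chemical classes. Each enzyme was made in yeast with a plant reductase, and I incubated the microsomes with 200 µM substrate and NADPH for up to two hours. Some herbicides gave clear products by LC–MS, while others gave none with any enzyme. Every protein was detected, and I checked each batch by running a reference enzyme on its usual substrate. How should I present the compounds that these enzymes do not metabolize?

Your reference enzyme was tested on only one substrate, so it validates negatives for that compound alone. An expressed, functional P450 can give nothing in microsomes yet oxidize the same herbicide in living yeast. Some wheat CYP81s behave this way with pinoxaden and clodinafop. Longer exposure may be why, but that has not been tested.

First, sort the herbicides by whether any enzyme has demonstrably oxidized them under your microsomal conditions. Where one has, and it worked alongside your candidates, report the blanks as no detectable activity.

For all the others, add the herbicide to induced cultures for 24 hours. Treat empty-vector yeast identically, and include an enzyme known to oxidize that compound wherever you can. Compare the supernatants by LC–MS, looking carefully for small product peaks. These establish turnover, although they give no specific activity. If both formats are blank and you have no matching positive control, label the result unvalidated.

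Keep your microsomal assay too. It is the first choice for nicosulfuron, whose oxidation can go undetected in intact cells.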